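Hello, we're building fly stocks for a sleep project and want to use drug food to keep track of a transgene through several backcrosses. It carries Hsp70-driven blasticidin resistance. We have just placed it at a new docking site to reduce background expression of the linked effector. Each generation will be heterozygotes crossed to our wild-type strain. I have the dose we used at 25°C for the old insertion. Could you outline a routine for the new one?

Recalibrate dose and induction together before starting the backcrosses. Basal Hsp70 activity can sustain blasticidin resistance at one location and fall short at another. Your quieter site may also make less resistance protein, so the old dose could kill carriers. Simply cutting it could let non-carriers into the pedigree.

1. Put the backcross and your wild-type strain on a blasticidin series including vehicle. Prepare eight vials of each per dose.
2. Leave four at 25°C. Give the other four a 30-minute, 37°C bath, three-quarters submerged, 24 hours after setup and again on days 3, 5 and 7. Then remove all parents.
3. Count adults until day 21, and divide each drug yield by the vehicle yield for that heat treatment.
4. Adopt the lowest dose giving no wild-type survivors and about 50% backcross survival, with all survivors PCR-positive. If only heated vials achieve this, heat every selected generation.

Effects on behaviour are not established, so raise the flies for sleep recording without either drug or heat shock.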